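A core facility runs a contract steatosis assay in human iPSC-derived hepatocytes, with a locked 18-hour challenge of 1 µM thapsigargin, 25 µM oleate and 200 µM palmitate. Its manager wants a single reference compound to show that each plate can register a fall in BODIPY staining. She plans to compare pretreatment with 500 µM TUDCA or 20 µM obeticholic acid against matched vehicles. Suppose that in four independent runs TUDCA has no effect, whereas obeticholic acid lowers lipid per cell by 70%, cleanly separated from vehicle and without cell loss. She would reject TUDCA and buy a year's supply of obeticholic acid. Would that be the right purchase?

What must this compound do? It only has to show that a plate can register less BODIPY staining under the locked challenge. It need not prove a mechanism or predict benefit in patients.

Does the failure of TUDCA suggest a broken assay? I don't think so. Thapsigargin keeps the ER calcium pump blocked, and a chemical chaperone need not overcome that. Obeticholic acid is an FXR agonist, so it has a separate, plausible route to lowering lipid. Might 20 µM act beyond FXR? It might, but that would not disqualify it for this job.

Could the fall come from toxicity? Losing the fattiest cells would mimic protection. But there is no cell loss, and lipid is measured per cell. Similar cell numbers also mean a similar fatty acid supply for each cell. Matched vehicles cover solvent effects. Could the compound interfere with the dye? It has no visible chromophore, and 20 µM is far below the range where I would expect bile acid micelles to strip lipid or dye.

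What might the cells do to the compound? Hepatocytes can conjugate and export bile acids, so exposure may shift during incubation. However, the glycine and taurine conjugates of obeticholic acid remain active at FXR. The timing is fixed too, so that metabolism is already reflected in the result. Could maturity or density change the response? They could, as with any biological control. Yet four independent runs gave a large, cleanly separated effect. That makes routine variation a small concern, and a later failure would be useful warning that the cultures had drifted.

Will it keep for a year? I expect so, since it is a stable solid under the supplier's storage conditions.

Yes, I am fairly confident this is the right purchase. She should drop TUDCA as the reference for this assay and buy the obeticholic acid.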